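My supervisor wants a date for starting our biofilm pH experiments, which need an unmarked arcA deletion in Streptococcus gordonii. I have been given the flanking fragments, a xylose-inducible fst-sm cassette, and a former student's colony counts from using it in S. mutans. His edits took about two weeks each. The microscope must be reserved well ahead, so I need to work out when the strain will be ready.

Most people would borrow his schedule and add a week for weaker selection. But I might get no selection. One repressor residue makes a roughly thousandfold difference in S. gordonii: XylR(A7T) works and XylR(A7S) essentially fails, though both succeed in S. mutans. Only one strain supports this, so I must measure ours.

I will sequence the cassette, obtain A7T if necessary, and compare variants inserted at arcA. I will book once xylose cuts CFU/mL at least a thousandfold and uninduced growth is normal. Unchanged counts mean scheduling a rebuild.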